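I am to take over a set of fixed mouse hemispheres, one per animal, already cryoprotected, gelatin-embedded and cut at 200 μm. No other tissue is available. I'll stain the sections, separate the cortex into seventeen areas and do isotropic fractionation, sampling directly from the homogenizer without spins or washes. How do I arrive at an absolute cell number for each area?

The obvious fear is pouring nuclei away with a supernatant, but I won't have any supernatants.

What remains is that the sample reaches the tube in dozens upon dozens of instalments. If each journey takes a small toll, the total can shrink considerably without anything appearing to go missing. My instalments are slivers of cortex, so raw counts would probably shortchange the areas.

The size has to come from experience with this preparation: sums run roughly 25-30% under intact cortex, probably from cumulative cutting and transfer losses. Ideally I'd calibrate against each animal's unsectioned opposite hemisphere, but I have none. Since my workflow is similar, I'll multiply by 1.4 and label the results as estimates using a borrowed factor. The evidence behind it is thin, so I'll show a range of at least 1.25-1.6 times each raw count, with the raw count beside it. When new brains become available, I'll section one side of a few, count the other cortex whole, and replace 1.4 with my own ratio of intact total to regional sum.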